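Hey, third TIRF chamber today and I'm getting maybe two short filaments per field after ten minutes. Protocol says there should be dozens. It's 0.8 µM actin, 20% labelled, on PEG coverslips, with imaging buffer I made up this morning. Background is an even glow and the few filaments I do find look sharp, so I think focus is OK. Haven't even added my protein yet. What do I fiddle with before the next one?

Check the methylcellulose in this morning's buffer first. PEG doesn't hold actin, so without a crowder or tether, filaments drift above the TIRF field and you mostly see monomer glow. Before making another chamber, switch the current one to epifluorescence and focus up into the solution. Filaments tumbling up there mean a capture problem. If the glow hides them, dilute some leftover reaction into fluorescent phalloidin and look on polylysine glass.

1. If there are plenty of filaments, get methylcellulose to about 0.25 to 0.5% final, using the protocol's viscosity grade (often 4000 cP). It is easy to underpipette, so use a cut tip and mix well. If your protocol uses tethers, check the biotin-PEG, streptavidin and biotin-actin.
2. If there are few anywhere, remake the buffer. You want 50 mM KCl, 1 mM MgCl2, 1 mM EGTA, 0.2 mM ATP and 10 mM imidazole at pH 7 in the final mix. Add glucose oxidase just before use, because it acidifies buffer sitting with glucose.
3. If the buffer is right, check the magnesium exchange, since calcium actin nucleates poorly. Give the monomers two minutes in 0.2 mM EGTA and 50 µM MgCl2 just before adding salt, and let the buffer reach room temperature.
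4. If it's still sparse, you may have less active actin than you think. Nucleation depends steeply on concentration, so try 1.2 to 1.5 µM, and drop to 10% label. Growth near 1 µm per minute at 0.8 µM suggests healthy monomers, while much slower growth in good buffer calls for a fresh aliquot.

For the next chamber, I'd use remade buffer with carefully measured methylcellulose and freshly exchanged actin, still at 0.8 µM. Check an unilluminated field at ten minutes too, in case of light damage. If you need elongation data today, add a few nanomolar of sheared, preformed filaments as seeds.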